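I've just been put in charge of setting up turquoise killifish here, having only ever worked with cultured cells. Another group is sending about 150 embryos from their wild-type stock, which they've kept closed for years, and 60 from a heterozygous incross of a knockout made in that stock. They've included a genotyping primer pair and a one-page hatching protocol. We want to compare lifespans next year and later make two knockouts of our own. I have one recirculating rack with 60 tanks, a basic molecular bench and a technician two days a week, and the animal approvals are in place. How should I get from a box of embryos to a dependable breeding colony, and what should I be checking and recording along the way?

Build the wild-type colony first, maintain the knockout as heterozygotes, and allow two generations before starting lifespans. Most early losses come from hatching and feeding, so spend a few days in the sending lab if you can.

1. Before shipment, cycle the rack for four to six weeks, until ammonia and nitrite stay at zero. Use 27°C, 12 hours of light and the sender's salinity. Practise hatching brine shrimp, and arrange daily feeding cover, including weekends.

2. Ask for the strain, collection dates, health report, exact mutation, expected PCR products and control fin clips.

3. On arrival, inspect the embryos, then remove dead ones daily. Hatch those with golden eyes, starting with 20 to 30 wild types so mistakes are cheap. Follow the sender's protocol, typically shallow, cold, oxygenated humic acid solution. If many fry cannot float, check embryo stage and oxygenation.

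4. Feed fresh brine shrimp twice daily, and sort fry by size to prevent cannibalism. Separate males as they colour, at around four weeks.

5. Fin-clip the incross fish, expecting a 1:2:1 ratio, and sequence examples of each genotype. If homozygotes are missing, check the assay, then genotype embryos to test for lethality. Log failed PCRs too, since repeated failure in DNA that amplifies at another locus can mean a deleted primer site.

6. Set up about ten wild-type groups, each with one male and two or three females, plus four crossing carriers to wild types. Breed from every group, since the stock is already inbred.

7. Sieve eggs from sand trays weekly, disinfect them, and incubate on moist coconut fibre at 27°C for about three weeks. Bank some from every generation in diapause at about 20°C in a separate incubator.

Record parents, hatch date, genotype, sex, tank and death for each fish, plus fertility and hatch rate per clutch. Log temperature, pH and conductivity daily, and ammonia, nitrite and nitrate weekly.

For lifespans, compare singly housed knockout and wild-type siblings, balanced by sex and shelf. Forty per genotype already exceeds your rack, so request a second now and postpone your own knockouts until it's running. When choosing parents for those, sequence each target and confirm two copies by qPCR, because a fish already carrying a deletion there would sequence as wild type.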